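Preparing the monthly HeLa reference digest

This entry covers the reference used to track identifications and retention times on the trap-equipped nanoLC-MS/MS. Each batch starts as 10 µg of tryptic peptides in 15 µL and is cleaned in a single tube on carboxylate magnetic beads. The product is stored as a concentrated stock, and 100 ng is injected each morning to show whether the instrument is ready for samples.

1. Use the standard additive-free clean-up. Mixed-length polyethylene glycol offsets losses when roughly 10–250 ng is cleaned, but this batch is cleaned at 10 µg, where it offers no identification benefit.
2. Add 6 µL of beads (50 µg/µL) and 399 µL of acetonitrile, then wait 5 minutes so that the peptides bind.
3. Magnetize, discard the liquid and wash twice with 500 µL of acetonitrile to remove contaminants.
4. Recover the peptides in two 54 µL volumes of 2% acetonitrile, and spin out residual beads to protect the column before concentrating and acidifying.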